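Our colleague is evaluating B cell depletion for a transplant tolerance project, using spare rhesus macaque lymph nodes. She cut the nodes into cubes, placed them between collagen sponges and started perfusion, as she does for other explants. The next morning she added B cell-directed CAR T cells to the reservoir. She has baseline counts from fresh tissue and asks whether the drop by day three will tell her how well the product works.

The sponge sandwich is the customary mount, but it lets lymphocytes wash out and leaves those remaining less viable. A drop from baseline would therefore mix killing with escape and ordinary death.

She should repeat the run with the tissue embedded in 0.5% agarose instead. Four 3 mm cubes go into 300 µL at 40 °C. Once the gel sets, she should perfuse it in 10 mL of medium, infusing and withdrawing 3 mL at 1 mL/min. Labeled CAR T cells go into the medium a day later, and a matched chamber receives untransduced cells.

There is no need to unwrap the tissue for dosing. Although the pores seem too narrow, small numbers of CAR T cells get into embedded tissue, enough to lower live B cells over 48 hours. She should measure that reduction against the untransduced chamber and verify entry in sections.

This advice rests on limited work with human tissue. Before relying on it in macaques, she should compare the mounts for viability and for the share of cells staying in the tissue.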